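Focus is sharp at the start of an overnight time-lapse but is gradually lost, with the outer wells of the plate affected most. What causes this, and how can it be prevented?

The likeliest cause is thermal drift. The plate, holder and objective keep expanding for hours as they warm, and the plate can bow, so outer wells shift by a different amount from central ones. Warm the enclosure for at least three hours, seat the plate firmly, and let it settle for 30 to 60 minutes before setting focus for each position. Keep air conditioning draughts away, and use hardware autofocus at every position and time point.

Evaporation is next, since outer wells dry fastest. It changes cell shape as the medium concentrates, and the changing meniscus degrades phase contrast. Humidify the chamber, keep the lid on, and fill the perimeter wells with sterile PBS, using only the inner ones for cells. With an immersion objective, oil can also run thin or water can dry during long stage movements, so replenish it or use a dry lens.

To tell these apart, refocus an affected well the next morning. Crisp, healthy cells at a new height indicate drift, while low liquid levels and shrunken cells indicate evaporation. If the image stays hazy, check the immersion fluid and look for condensation on the lid.

Without hardware autofocus, use software autofocus in transmitted light, or collect a z-stack spanning the measured drift and select the sharpest plane afterwards.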